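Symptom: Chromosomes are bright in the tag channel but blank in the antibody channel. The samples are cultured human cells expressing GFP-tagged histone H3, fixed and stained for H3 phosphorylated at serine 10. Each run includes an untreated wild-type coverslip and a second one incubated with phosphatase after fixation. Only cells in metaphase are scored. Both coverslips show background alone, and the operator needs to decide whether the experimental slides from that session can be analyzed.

Diagnosis: Treat this as a failed stain.

Abundant tagged protein sometimes stays blank for a sound reason, namely that its phosphorylated form is a short-lived pool in another compartment. That situation calls for trapping the pool and testing whether an aspartate substitute provides a lasting epitope. These cells, however, are scored in metaphase, when H3 on the chromosomes is heavily phosphorylated at serine 10. The modification lies exactly where the tag is brightest, so the ordinary controls apply.

Action:

1. Set aside the session's slides, since absent signal on them cannot be interpreted.
2. Confirm that the primary was added, the secondary matches it, and the correct channel was imaged.
3. Fix fresh cells promptly, permeabilize them fully, and keep phosphatase solution away from the untreated coverslip.
4. Stain again with an antibody aliquot known to work.

Release the next run when untreated metaphase chromosomes stain strongly and phosphatase-treated ones remain near background at the same exposure. Use earlier successful runs to define those limits.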